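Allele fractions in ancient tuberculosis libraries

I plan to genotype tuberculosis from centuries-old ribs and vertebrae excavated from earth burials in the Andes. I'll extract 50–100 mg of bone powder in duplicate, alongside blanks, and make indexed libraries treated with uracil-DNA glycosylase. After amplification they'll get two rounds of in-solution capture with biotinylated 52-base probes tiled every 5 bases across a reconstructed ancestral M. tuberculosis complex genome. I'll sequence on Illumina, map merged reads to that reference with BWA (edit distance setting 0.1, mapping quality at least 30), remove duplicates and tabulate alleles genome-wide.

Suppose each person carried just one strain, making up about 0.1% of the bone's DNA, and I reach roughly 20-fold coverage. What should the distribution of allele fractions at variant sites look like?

A single haploid strain should give derived allele fractions near one at its true variants, with a few errors near zero elsewhere. But that assumes every mapped read comes from that strain, so I need to consider what else each step lets through.

Cytosine deamination could add false alleles, but uracil-DNA glycosylase treatment removes most of it. What remains should mainly be isolated reads, too few to reshape the distribution.

The soil worries me more. Buried, porous bone collects environmental mycobacteria and related actinobacteria, and with tuberculosis at only 0.1%, these could easily match or outnumber it. The 52-base probes tolerate mismatches, so both capture rounds will also enrich their conserved sequences. The BWA setting still admits roughly two or three mismatches in a typical short read. Mapping quality measures uniqueness within my reference, so a foreign read with one good placement passes. Duplicate removal keeps distinct foreign molecules, both extracts share them, and blanks never saw the soil.

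How much would matter? Just five foreign reads on top of twenty genuine ones give a 20% allele wherever they differ. That is very plausible in conserved genes, and since a tuberculosis strain differs from the ancestor at only hundreds to a couple of thousand sites, these false variants could rival or outnumber the real ones.

So I expect a peak near one, plus a substantial spread of low and intermediate fractions that mimics mixed infection and varies between bones. Those sites should cluster in rRNA and conserved housekeeping genes such as rpoB, with excess depth and several mismatches linked on the same reads. I would map competitively against environmental relatives, mask conserved, repetitive and unusually deep regions, and call genotypes at about 90% support or more. Only intermediate alleles that survive this, spread across the genome at consistent fractions, would suggest a second strain.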